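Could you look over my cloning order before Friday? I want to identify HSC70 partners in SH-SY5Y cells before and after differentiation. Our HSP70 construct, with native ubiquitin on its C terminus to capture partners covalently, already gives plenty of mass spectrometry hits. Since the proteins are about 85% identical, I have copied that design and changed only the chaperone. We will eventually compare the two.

Change ubiquitin's lysine 48 to arginine before ordering, and make the same K48R substitution in HSP70 and all controls. Sequence similarity offers no protection here. With native ubiquitin, expect essentially no HSC70 hits even when HSP70 performs normally, probably because K48-linked chains route the captured complexes to the proteasome. Using K48R throughout also keeps construct differences from looking like client preferences. That mechanism has not been measured directly, and your cells may behave differently, so verify a conjugate ladder and recovery of HOP, HIP and HSP90 before starting the differentiation series.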